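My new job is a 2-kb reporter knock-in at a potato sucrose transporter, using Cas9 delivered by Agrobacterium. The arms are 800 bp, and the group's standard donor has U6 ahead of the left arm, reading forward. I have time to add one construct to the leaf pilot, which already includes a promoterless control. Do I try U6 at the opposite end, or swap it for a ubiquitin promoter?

Swapping would leave one inherited choice unexamined, namely location. An element's effect can depend on where it sits, so replacing it in place may never reveal what it can do. I might get two nulls and retreat to a basic donor that yields no lines.

At one Nicotiana benthamiana locus, U6 gives nothing from the left but about fourfold from the right, reading backward, despite a 2-kb insert. With the cause unknown, I can only suspect the same in potato. Still, that decides my extra construct: U6 outside the right arm, antisense to the insert. I'll compare all three donors with matched nuclease and guides and an intron-containing, in-frame reporter, over three independent infiltrations, before considering another promoter class.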